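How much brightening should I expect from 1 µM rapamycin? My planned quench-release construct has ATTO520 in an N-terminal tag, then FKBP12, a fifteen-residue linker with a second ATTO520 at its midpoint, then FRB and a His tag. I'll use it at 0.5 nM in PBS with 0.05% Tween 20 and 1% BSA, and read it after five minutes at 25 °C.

Your layout determines two separate things: how strongly the resting dye is quenched, and how much of that the ligand can reverse. Quenchers that work by touch need to be close by, and any that keep working after binding contribute no response.

You have FKBP12, with one tryptophan, beside the terminal dye, while FRB's four lie farther along. That order responds less well. The mid-linker dye also lowers the response in this pair, possibly because the dyes quench one another even with rapamycin bound. Expect less than the roughly 1.5-fold that a good layout gives, perhaps little enough to make you doubt a sound protein preparation.

I'd reorder it as a single N-terminal ATTO520, about eight flexible residues, FRB, your linker without its dye, FKBP12 and the His tag. That puts the tryptophan-rich domain next to the only label. Keep your assay conditions and include a solvent control. If the modest signal disappoints you, don't restore the second dye on the strength of its success in some antibody sensors, since deeper quenching is worth having only when binding releases it.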